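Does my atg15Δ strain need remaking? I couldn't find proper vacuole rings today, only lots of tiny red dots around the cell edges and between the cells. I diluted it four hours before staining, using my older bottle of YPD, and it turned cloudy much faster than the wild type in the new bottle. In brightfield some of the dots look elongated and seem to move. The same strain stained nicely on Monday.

No, the strain almost certainly doesn't need remaking. This sounds like bacterial contamination, probably from the older YPD. FM4-64 stains bacterial membranes well, and elongated, moving dots between the yeast, together with unusually fast clouding, are not an atg15Δ phenotype.

Discard the culture and stop using that bottle. To confirm the source, incubate a few millilitres from each bottle, uninoculated, overnight at 30°C. Also look at the starter culture under the microscope if you still have it. If the old YPD stays clear, suspect the starter, tubes or tips.

Restreak from your frozen stock or Monday's plate, pick a well-isolated colony, and grow it alongside the wild type in the same fresh medium. Check a drop in brightfield before adding dye. If the stock itself carries bacteria, streak on YPD with 100 µg/ml ampicillin or about 30 µg/ml chloramphenicol, then refreeze from a clean colony. Disregard today's images, and check anything else grown from that bottle. The rings should return once bacteria are no longer soaking up the dye.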